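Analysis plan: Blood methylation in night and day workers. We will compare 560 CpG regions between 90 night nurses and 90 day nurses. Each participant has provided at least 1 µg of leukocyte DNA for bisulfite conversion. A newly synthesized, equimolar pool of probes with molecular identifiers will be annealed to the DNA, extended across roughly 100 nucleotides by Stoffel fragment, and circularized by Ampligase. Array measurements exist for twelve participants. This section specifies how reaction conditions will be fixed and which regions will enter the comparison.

The provisional fill will use 50 nM dNTPs for 16 hours at 50 °C. We will not derive the concentration from polymerase Km, because faster synthesis can yield a smaller share of correct circles relative to empty and chimeric products.

Each 25 µL reaction will contain 100 ng DNA, 25 pM of each probe, 5 U Stoffel fragment, 1.25 U Ampligase, 0.5× Ampligase buffer, 1 mM NAD+ and 375 mM betaine. Before filling, denatured samples will hybridize for one hour each at 54 and 50 °C.

Because support for low dNTP is limited and inconsistent across laboratories, we will first sequence the complete panel at 5, 50 and 500 nM, at both 50 and 53 °C. Reads will be classified as insert-containing, empty (fewer than five intervening bases) or unrelated, with mismatched arms flagged. Of the conditions with high insert fractions, the one with the most regions reaching 20 reads will be selected. Library concentration will play no part.

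Methylation will be calculated after deduplication and validated against the arrays. Power calculations will assume about 280 usable regions.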